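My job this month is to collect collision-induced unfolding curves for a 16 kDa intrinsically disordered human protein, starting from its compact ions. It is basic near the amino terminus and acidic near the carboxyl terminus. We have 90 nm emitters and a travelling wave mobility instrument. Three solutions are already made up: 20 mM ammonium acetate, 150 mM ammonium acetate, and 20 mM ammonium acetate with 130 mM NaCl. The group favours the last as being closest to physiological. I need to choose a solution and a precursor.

I want the two ends to keep attracting each other, so I should minimise screening. Using I = ½Σcᵢzᵢ² over all ion concentrations and charges, my solutions have ionic strengths of 20, 150 and 150 mM. The volatile one gets no exemption. Both stronger solutions should open the chain and move intensity to extended, higher-charge ions, and sodium adducts will not pull them back appreciably. The group's favourite could leave hardly any compact precursor.

I will start with plain 20 mM ammonium acetate. To verify the choice, I will run all three in replicate with matched emitters and gentle source settings. I will multiply each charge state's area-normalised cross section distribution by its intensity share, add them up, and compare the means and compact fractions. A folded protein of similar mass should show no expansion.

My precursor will be an intense, low-charge state that actually measures as compact. The evidence behind this choice covers one protein and no unfolding curves, so I cannot assume what the voltage ramps will show.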